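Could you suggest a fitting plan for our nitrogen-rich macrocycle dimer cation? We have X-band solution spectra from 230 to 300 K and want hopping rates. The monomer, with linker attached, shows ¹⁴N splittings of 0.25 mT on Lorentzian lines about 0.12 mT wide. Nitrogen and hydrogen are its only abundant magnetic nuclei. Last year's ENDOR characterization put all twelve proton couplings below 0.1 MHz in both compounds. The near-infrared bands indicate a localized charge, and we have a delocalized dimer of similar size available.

Use a nitrogen-only two-site exchange model, with the monomer's line widths as measured.

That choice would be unsafe if unresolved proton couplings supplied a substantial part of the width. Hopping would average them, and you would have to include them explicitly and refit the remaining broadening. Your proton couplings, though, are below 0.1 MHz, or about 0.004 mT. Even twelve together contribute only around 0.01 mT of Gaussian width, which barely changes a 0.12 mT Lorentzian line. Averaging them will make no practical difference.

First, fit the monomer's nitrogen couplings and width at each temperature. Give those values to both sites, letting each nitrogen couple only when the spin is on its macrocycle. Then fit the dimer with k as the sole adjustable parameter, and quote the range over which the root-mean-square deviation stays within 5% of its minimum.

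Run your delocalized dimer over the same temperatures, and exclude any where it broadens from a later Eyring analysis. Your near-infrared results already support hopping, and you need no further ENDOR.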